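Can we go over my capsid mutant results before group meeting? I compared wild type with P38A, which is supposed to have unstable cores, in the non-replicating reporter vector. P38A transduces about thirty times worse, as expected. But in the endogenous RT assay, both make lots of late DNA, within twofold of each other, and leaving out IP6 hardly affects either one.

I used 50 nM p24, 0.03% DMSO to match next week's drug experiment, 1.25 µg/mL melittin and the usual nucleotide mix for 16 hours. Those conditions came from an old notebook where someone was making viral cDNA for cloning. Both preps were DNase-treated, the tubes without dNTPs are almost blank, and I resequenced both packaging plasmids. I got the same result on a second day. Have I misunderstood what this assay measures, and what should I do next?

You've understood the assay, but it only reports core stability when stability limits DNA synthesis. Wild type's indifference to IP6 suggests that here it doesn't, and my first suspect is the low melittin. At 50 nM p24, doses below roughly 2.5 µg/mL can let nucleotides in without making synthesis depend on IP6, possibly because leftover membrane protects the core. That suits cDNA cloning, but could hide P38A's fragility.

The threshold can vary with prep and melittin lot, so test wild type at 1.25, 2.5, 5, 10 and 20 µg/mL, with and without 50 µM IP6. If I'm right, late DNA will fall selectively without IP6. Choose a dose where the IP6 response has plateaued and the supplemented yield stays strong, probably near 10 µg/mL, with 0.1% Triton as a fallback.

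If that fails, look up the nucleotide mix. Ordinary levels preserve IP6 dependence, but dNTPs or ATP at several millimolar can bind the capsid pore and substitute for IP6. Compare it with about 20 µM each dNTP and no rNTPs, keeping free magnesium near 1 to 2 mM. Also sample at 4 and 8 hours, since a 16-hour plateau could hide a difference. The DMSO is negligible, and your controls argue well against plasmid carryover or a mix-up.

Once wild type responds strongly, compare both capsids across 0 to 100 µM IP6, since high IP6 may also rescue P38A. Hold the drug experiment until then. At group meeting, say that the transduction defect is as expected and that these ERT conditions don't yet test stability.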